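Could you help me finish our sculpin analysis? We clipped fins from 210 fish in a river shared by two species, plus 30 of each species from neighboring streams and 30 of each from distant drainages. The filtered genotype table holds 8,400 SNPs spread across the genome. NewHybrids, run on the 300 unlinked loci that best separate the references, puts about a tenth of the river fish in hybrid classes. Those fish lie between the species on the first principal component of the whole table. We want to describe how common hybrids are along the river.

You can take these assignments at face value and move on to mapping them. The time to question whether such hybrids exist is when they rest on ten or so microsatellites, because coincidental matches in allele length at a few loci can mimic mixed parentage. Your fish are intermediate across thousands of SNPs, where a few chance matches carry almost no weight. You already have the evidence that a doubtful call would be sent away for.

Here is the plan.

1. Finish routine quality control for missing data, sample contamination and agreement between chains.
2. Assign each fish to a class at a stated probability threshold, and list the remainder as unassigned.
3. Plot hybrid index against interspecific heterozygosity. At fixed differences, F1s should have an index near 0.5 and heterozygosity near 1, while first backcrosses should have an index near 0.25 or 0.75 and heterozygosity near 0.5.
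4. For each reach, divide hybrids by fish sampled and attach a binomial interval.

No further genotyping is needed before you write this up.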